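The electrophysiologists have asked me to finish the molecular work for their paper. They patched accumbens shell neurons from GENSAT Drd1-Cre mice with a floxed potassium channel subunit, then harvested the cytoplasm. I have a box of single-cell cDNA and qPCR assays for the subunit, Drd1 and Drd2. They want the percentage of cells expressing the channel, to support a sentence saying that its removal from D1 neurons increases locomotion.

Every tube comes from a conditional animal, which is my biggest problem. It would be convenient to call the D2 cells normal, but this driver can eliminate a floxed transcript from most shell D2 neurons too. With only this box, I could mistake that for poor harvesting. The rarity of adult Drd1/Drd2 co-expression is no protection, since earlier Cre activity leaves a permanent deletion. Indirect downregulation could also cause such loss. The evidence extends to just one gene in this region, so I have to measure ours.

First, I'll request cells from Cre-negative littermates and germline nulls, if we can get them, along with fresh conditional cells. All must be collected and amplified together and typed by Drd1 and Drd2.

Second, I'll map the primers and probe against the deleted exons, then run RT-PCR across the deletion to look for a shortened transcript. An assay that recognizes retained sequence could count it as intact. In situ probes can flag about a fifth of null cells. My qPCR floor may be quite different, and the nulls will tell me.

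Third, I'll choose the detection cutoff from the Cre-negative and null samples, lock it, and have someone hide the genotypes before I score.

Fourth, I'll take the detection fractions and calculate, once for D1 and once for D2:

retention = (conditional − null) / (Cre-negative − null)

This allows for both ordinary dropout and false positives. Their sentence needs D1 near 0% and D2 near 100%. Without nulls, I can still compare against Cre-negative cells, but I must say that background is unmeasured.

Finally, if both populations are down, the sentence changes. Normal locomotion in a Drd2-Cre knockout would argue that D2 loss is insufficient, while leaving open that both losses are needed. To test D1 loss alone, we would delete in adult D1 neurons and repeat this whole validation.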